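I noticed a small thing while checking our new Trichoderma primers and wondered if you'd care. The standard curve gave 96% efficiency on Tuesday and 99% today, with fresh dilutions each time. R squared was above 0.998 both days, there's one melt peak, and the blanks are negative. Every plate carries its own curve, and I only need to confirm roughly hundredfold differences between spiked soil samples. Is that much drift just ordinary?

Yes, that's ordinary, and your assay is ready to use. Both 96% and 99% sit comfortably within the usual 90 to 110% range. They correspond to slopes of about -3.42 and -3.35, a difference that small pipetting variations between fresh dilution series readily produce.

Because each plate has its own curve, day-to-day variation is largely accounted for. A hundredfold difference is about 6.8 cycles at 96% and 6.7 at 99%, so even using the wrong day's slope would shift your estimated ratio by only about 10%.

Go ahead with the spiked soils. If you haven't tested soil extracts yet, include an unspiked sample to show native Trichoderma background, and run one or two extracts both neat and diluted tenfold. A shift of about 3.4 cycles means inhibition isn't a concern, while a clearly smaller one means you should work with diluted extracts.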